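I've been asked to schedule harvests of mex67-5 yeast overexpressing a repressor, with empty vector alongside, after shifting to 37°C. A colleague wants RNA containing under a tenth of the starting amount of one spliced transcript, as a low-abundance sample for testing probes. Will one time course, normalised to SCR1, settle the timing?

This resembles experiments where an active control hides an effect, as when supposedly inactive tetanus toxin weakens fly behaviour and makes neuronal silencing look milder. Export arrest can likewise deplete mRNA through the nuclear exosome, masking repression. Labs disagree on this, so anyone measuring repression should check, using mex67-5 rrp6Δ harvested while the control's spliced RNA is plentiful.

But that error requires crediting a difference to the repressor. My colleague only needs little transcript, whatever removes it. Exosome decay may well contribute, and the sample will be just as useful.

I'll keep plain mex67-5, sample at 0, 15, 30, 60 and 120 minutes, and book the first time that falls below a tenth.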